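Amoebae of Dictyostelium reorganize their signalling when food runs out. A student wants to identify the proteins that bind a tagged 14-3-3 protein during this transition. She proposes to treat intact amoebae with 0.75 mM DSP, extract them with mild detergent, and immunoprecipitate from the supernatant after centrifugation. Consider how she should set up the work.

**What does her proposal take for granted?**

It assumes that crosslinked bait stays soluble. In a human cell line, 0.5–1 mM DSP pellets most of an N-terminal FMRP fragment, while 10 µM largely spares it. Similar loss is possible in amoebae.

**Which samples would reveal it?**

She should probe pellet and supernatant for 14-3-3 after zero, 10 µM and 0.75 mM DSP.

**How does she choose her conditions?**

Bait that is insoluble without DSP needs different lysis. Otherwise, she retains 0.75 mM unless it pellets the bait, in which case she lowers it until solubility returns.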